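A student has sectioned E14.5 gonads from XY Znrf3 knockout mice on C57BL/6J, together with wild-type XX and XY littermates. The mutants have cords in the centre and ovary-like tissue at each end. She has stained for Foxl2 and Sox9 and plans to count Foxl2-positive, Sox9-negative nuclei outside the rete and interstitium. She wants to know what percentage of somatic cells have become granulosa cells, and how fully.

**1. Why is her count likely to be too high?**

Supporting-like cells (SLCs), a Pax8-expressing population normally near the rete, expand greatly in these mutants and acquire ovarian expression, including Foxl2. Granulosa cells remain relatively few. Pax8 expression reaches the ovarian poles, so her exclusions probably leave many SLCs in the count. The excess could be substantial, though it is unmeasured in sections.

**2. How should she stain and score instead?**

She should co-stain Foxl2, Sox9 and Pax8, with Nr5a1 outlining somatic tissue. Mesonephric tubules confirm that Pax8 staining works, but negative-control background must set the threshold, because the SLCs richest in Foxl2 have the least Pax8.

She should tally each pole, the centre and the mesonephric border separately. Foxl2 cells lacking Sox9 and Pax8 are candidate granulosa cells, Foxl2/Pax8 cells are possible SLCs, and Foxl2/Sox9 cells without Pax8 are mixed. She then calculates 100 × candidates / gonadal somatic cells, and repeats this with all Foxl2-positive, Sox9-negative cells. The gap indicates ambiguity without giving strict bounds. Adjacent sections need Sox9/Fst or Col18a1/Sulf1 staining, since SOX9 and FOXL2 proteins rarely coexist and can understate mixed identity.

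**3. What would justify reporting true proportions and differentiation?**

The staining scheme is unvalidated, and no known marker cleanly separates these types. She needs single-cell RNA sequencing of individual gonads, clustered with XX and XY controls of matching stage and strain, to count granulosa cells, SLCs and precursors separately.

For differentiation, she ranks genes by area under the ROC curve for wild-type granulosa versus other XX cells. She adds them sequentially to a generalised linear model, retaining those that improve cross-validated discrimination until it plateaus, at roughly 25–50 genes. She repeats this for Sertoli cells among XY cells and plots both scores for every supporting cell. Wild-type E14.5 testes should show almost no mixed cells. Scores must be read alongside clusters, because SLCs can score highly as granulosa.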